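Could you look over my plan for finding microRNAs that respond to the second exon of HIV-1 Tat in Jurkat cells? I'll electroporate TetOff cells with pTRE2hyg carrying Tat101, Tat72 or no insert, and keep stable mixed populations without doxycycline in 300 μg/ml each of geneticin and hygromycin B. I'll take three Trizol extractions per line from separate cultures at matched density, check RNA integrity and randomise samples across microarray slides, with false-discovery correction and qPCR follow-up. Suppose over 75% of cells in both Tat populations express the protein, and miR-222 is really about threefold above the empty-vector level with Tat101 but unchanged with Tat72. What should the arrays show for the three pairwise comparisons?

Let's follow miR-222 from the cells to the final ratio. We start with populations kept without doxycycline, so Tat is on, and all three lines experience the same antibiotics. Some cells don't express Tat, but the threefold difference is already the population average. Even if it applied only to expressing cells, 75% expression would give us 0.75 × 3 + 0.25, or 2.5-fold, which is still readily detectable.

We might wonder whether these cells make more Tat than infected cells do. They could, and that would matter when extending the finding to infection. It cannot erase a difference that really exists in these lines, though. Comparing the two Tat proteins by western blot would help us attribute that difference to the second exon, since similar percentages of positive cells don't guarantee similar amounts.

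Next we lyse in Trizol. Mature miR-222, including that bound to Argonaute, enters the aqueous phase and is precipitated. Could some stay in the supernatant? Selective loss mainly affects GC-poor, structured microRNAs extracted from very few cells. Here miR-222 has roughly 50% GC, and we have matched cultures with ample material. Recovery would have to differ severalfold between lines to hide the effect, whereas ordinary losses should be shared and cancel.

We then label and hybridise. Labelling efficiency for the same sequence should be similar across samples, and randomisation spreads out slide effects. Background and some cross-hybridisation may compress the ratio, but should not remove a threefold change in an adequately expressed microRNA.

So we expect miR-222 to be up about threefold for Tat101 versus empty vector, unchanged for Tat72 versus empty vector, and up about threefold for Tat101 versus Tat72. That means log2 differences near 1.6, 0 and 1.6, perhaps somewhat smaller on the arrays than by qPCR. The plan is sound for detecting this pattern.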